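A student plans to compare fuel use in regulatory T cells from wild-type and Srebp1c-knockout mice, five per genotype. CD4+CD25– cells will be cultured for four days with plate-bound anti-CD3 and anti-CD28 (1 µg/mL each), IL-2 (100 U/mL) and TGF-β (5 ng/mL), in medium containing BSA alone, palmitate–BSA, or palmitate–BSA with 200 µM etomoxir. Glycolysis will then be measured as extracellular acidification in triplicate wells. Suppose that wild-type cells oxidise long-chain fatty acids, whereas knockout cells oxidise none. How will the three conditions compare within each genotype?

Oxidising palmitate supplies ATP and restrains glycolysis. If etomoxir blocked only CPT1, it would reverse this effect in wild-type cells and do nothing in knockouts.

However, CPT1 inhibition is largely saturated at a few micromolar, so 200 µM is roughly a fiftyfold excess. At this dose, etomoxir also inhibits respiratory complex I and adenine nucleotide exchange and sequesters coenzyme A, none of which requires fatty acid oxidation. Albumin binding will lower the free concentration, but cannot be relied on to restore selectivity over four days. Because glycolysis yields two ATP per glucose against about thirty from complete oxidation, even modest respiratory inhibition can raise lactate output substantially.

Wild-type acidification should therefore fall modestly with palmitate and rebound with etomoxir, probably above the BSA level. Knockout cells should give similar rates with BSA and palmitate, but will probably also show increased acidification per viable cell with etomoxir, despite having no fatty acid oxidation to block. Impaired proliferation or survival could lower the raw signal per well in either genotype, so equal viable numbers should be assayed and Foxp3 checked. Attributing an effect to fatty acid oxidation requires about 3–5 µM etomoxir, with inhibition confirmed using labelled palmitate.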